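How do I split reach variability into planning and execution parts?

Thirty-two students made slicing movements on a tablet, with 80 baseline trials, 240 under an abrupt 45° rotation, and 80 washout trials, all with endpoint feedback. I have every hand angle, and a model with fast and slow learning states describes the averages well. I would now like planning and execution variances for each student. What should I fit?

Each reach is the sum of a slow state, a fast state x_f and a momentary execution error. Planning noise enters the states and carries forward, and the fast state seems to get noisier as it grows. Holding the variances constant can therefore inflate execution variance by roughly half and understate fast planning variance severalfold, without spoiling the average curve.

Use variance σ² for execution, s² for the slow state and s² + κ²x_f² for the fast state. Maximize each student's Kalman likelihood, letting execution noise enter both the reach and the following correction. Approximate x_f² by its predicted mean squared plus its variance.

The evidence is still modest, so also fit two κ = 0 models, with execution variance either constant or σ² + λ²(previous error)². AIC may barely separate the three. For a clearer test, subtract each noise-free trajectory, calculate lag-one autocovariance in sliding 21-trial windows, and average over students. Process each model's simulations identically. An early rise indicates lingering planning noise, whereas a dip indicates execution errors being corrected.

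If scaling wins, report the noise parameters and trial-averaged fast planning variance, which may include deliberate re-aiming.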